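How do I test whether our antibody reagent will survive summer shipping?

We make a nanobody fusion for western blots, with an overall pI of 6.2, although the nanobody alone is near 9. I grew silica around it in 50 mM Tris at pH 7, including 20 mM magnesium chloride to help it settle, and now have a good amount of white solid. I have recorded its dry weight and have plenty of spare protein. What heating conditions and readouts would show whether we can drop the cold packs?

Heating that batch now could make you blame temperature for losing protein that was never in the powder. Magnesium can increase precipitation while most of the protein stays in the liquid. Plain Tris may give nothing filterable either, probably because a protein with a pI of 6.2 attracts anionic silica poorly. You cannot rely on the basic nanobody to make up for that.

Establish capture first, then test stability.

1. Exchange some protein into 50 mM glycine at pH 7.4, with no Tris or additives. This is your best prospect for nearly complete capture. Keep checking the pH, because glycine hardly buffers here.
2. Set up 1 mL reactions at 1 mg/mL in glycine, in your Tris buffer, and in Tris with 20 mM calcium chloride, which is the preferred fallback. Include blanks without protein. Add prehydrolysed tetraethyl orthosilicate at 1:50.
3. After one hour, centrifuge at 14,500 × g, wash with water and assay both liquids. Calculate capture as 1 − (protein mass in supernatant and wash)/(input mass).
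4. Scale up whichever captures most. Collect on a 0.7 μm glass-fibre filter, assay the filtrate, wash, and dry for 24–48 hours. Expect around 2.5–3.5 mg of powder per milligram of protein.
5. Hold portions of powder and untreated solution at 37 °C for seven days, and others at 95 °C for 2.5 hours. Keep unstressed portions too.
6. Release each milligram of powder for an hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. This requires hydrofluoric acid precautions. Exchange the buffer and check recovery against input, budgeting about 0.27 mg of protein per milligram of powder.
7. Compare stressed and unstressed samples by SDS-PAGE, circular dichroism, light scattering and antigen binding.

Do not skip the small reactions. The glycine recommendation rests on little evidence, its mechanism is unproven, and some proteins with a pI like yours do work in Tris.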